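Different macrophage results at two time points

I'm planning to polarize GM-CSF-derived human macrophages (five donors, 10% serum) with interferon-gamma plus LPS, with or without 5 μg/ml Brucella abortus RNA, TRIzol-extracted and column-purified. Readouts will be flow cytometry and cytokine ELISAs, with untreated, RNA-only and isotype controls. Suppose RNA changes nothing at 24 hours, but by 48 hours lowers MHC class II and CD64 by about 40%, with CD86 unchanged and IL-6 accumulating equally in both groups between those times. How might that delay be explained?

If your interpretation turned out wrong despite clean controls, I would first suspect that the RNA-treated cells had deteriorated on the second day. Isotypes would miss that, and RNA alone might be harmless without interferon-gamma and LPS. But deterioration sufficient to remove 40% of two markers should also disturb CD86 or IL-6 output. Provided IL-6 really rises between the samples, your results argue against general toxicity or medium exhaustion.

The step your controls cannot see is the RNA preparation itself. Residual Brucella lipoproteins can suppress these same interferon-responsive markers through TLR2. TRIzol followed by a column should remove most protein, however, and traces of weakly active Brucella LPS should add little to the LPS you supply. Contamination is therefore the less likely explanation, and would alter the trigger's identity more than the timing. A thoroughly nuclease-digested preparation and a mock extraction would help support the attribution.

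The delay itself needs nothing unusual. Interferon-gamma raises MHC class II through CIITA over a day or more, and surface protein already made persists for many hours. Reduced synthesis or delivery can thus take a long time to become visible. RNA must also reach endosomes, where TLR8 is a plausible sensor, and any secreted mediator must then accumulate. Although serum degrades naked RNA, an early pulse could start that sequence.

I would read this as delayed, selective damping of the interferon-gamma-driven part of polarization, with CD86 and IL-6 preserved because LPS strongly supports them. The likeliest explanation is an induced inhibitory response combined with slow surface protein turnover, though these data do not identify the mediator. Check whether the markers actually fall or simply stop rising, then measure CIITA, HLA-DRA and FCGR1A transcripts at 12, 24 and 36 hours. An earlier transcript decline would support reduced synthesis, while unchanged transcripts would point towards intracellular retention or faster removal.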